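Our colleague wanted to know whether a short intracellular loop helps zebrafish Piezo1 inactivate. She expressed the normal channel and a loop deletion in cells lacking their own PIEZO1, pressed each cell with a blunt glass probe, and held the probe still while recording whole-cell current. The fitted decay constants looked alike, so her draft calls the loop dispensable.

That conclusion is premature. Cells relax beneath a stationary probe, so channels probably close as force fades, even when inactivation is badly impaired. She should record both constructs by cell-attached pressure clamp, applying 500 ms of near-saturating suction and dividing peak by final current. She should also measure how much a −60 mmHg response shrinks immediately after 500 ms at −20 mmHg. Both measures must match wild type before she dismisses the loop. Laboratories disagree about how much poking hides, so she should check by comparing her two assays.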